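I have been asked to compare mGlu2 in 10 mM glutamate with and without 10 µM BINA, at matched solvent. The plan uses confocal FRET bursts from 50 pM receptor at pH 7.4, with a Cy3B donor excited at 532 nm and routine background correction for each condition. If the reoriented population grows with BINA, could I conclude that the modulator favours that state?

One sample contains an additive in huge excess over the thing I am watching. When a medium contributes to an optical reading, changes in the medium can pass for changes in the subject. Bacteria that lighten a coloured broth, for instance, can mask their own growth in a turbidity reading. Here, light from BINA could bury bursts and shift the histogram.

For that, though, it must give appreciable background under my laser. It does at 488 nm, probably by fluorescing, which is why AF488 measurements use 1 µM, still enough for full reorientation with saturating glutamate. Mine is Cy3B at 532 nm, where 10 µM is known to work. I will keep the dose and read a reproducible increase as BINA promoting reorientation.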